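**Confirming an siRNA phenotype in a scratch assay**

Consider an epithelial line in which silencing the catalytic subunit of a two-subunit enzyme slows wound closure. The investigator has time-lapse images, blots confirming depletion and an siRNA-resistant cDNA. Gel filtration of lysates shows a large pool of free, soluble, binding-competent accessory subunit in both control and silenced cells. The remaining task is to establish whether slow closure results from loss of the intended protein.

The usual test is to restore the silenced subunit alone, which can mislead when too little partner is available to stabilize it. In that circumstance, both subunits should be expressed together. These cells, however, retain ample free partner after silencing, so the usual test is appropriate.

Compare control siRNA with targeting siRNA, giving each either empty vector or resistant cDNA. Verify that the restored protein is soluble and near its normal level. A return to control closure rates supports specificity, whereas continued slow closure is a fair reason to suspect an off-target effect.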